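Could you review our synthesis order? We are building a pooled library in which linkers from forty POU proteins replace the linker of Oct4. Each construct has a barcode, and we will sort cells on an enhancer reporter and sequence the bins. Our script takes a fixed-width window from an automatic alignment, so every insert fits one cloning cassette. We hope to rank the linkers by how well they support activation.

Change the extraction rule before ordering. The basic cluster that opens the homeodomain varies in length among POU proteins. A fixed window can capture a cluster residue from donors with longer runs, so a whole subfamily could rank poorly because of an added charge beside the DNA-binding element.

1. Annotate each parent's entire arginine and lysine run, regardless of where the database starts the domain.
2. Pin both ends of each run to those of Oct4's, allowing an internal gap in whichever is shorter.
3. Use structural models to find the upstream domain's last equivalent residue. Extract everything between it and the donor's run, and let insert lengths vary.
4. Have the cassette supply Oct4's complete run. Translate every assembly to verify that nothing extends it.
5. Where a residue's assignment is doubtful, barcode versions that include it, omit it and neutralize it.

Include wild type and sort within a narrow expression gate. Trust a low rank only if it survives the alternative boundaries. This precaution rests on one pair in reprogramming, so those variants will show whether it matters for your reporter.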